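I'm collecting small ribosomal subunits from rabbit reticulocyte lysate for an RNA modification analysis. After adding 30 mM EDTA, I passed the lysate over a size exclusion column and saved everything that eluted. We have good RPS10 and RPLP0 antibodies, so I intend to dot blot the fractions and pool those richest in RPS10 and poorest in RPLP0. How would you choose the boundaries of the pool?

Pooling by those dots could give you a tube with almost no small subunits. In human lysate, 30 mM EDTA appears to dislodge essentially all RPS10 and part of RPLP0, and released proteins elute late. That evidence is slim and may not transfer to rabbit, so check directly. Run RNA from across the elution, and pool where intact 18S is high and 28S is lowest. Expect the loosened subunits slightly earlier than native ones. Blot through the late fractions, alongside an untreated run, and use either antibody for future pooling only if its signal follows the matching rRNA.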